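# Low protein recovery from silica: add reductant to the binding buffer

When you capture denatured protein on silica from a dissolved gel, yield can be poor even though little escapes in the flow-through. With total *E. coli* protein from high-percentage agarose, dissolved in sodium iodide and loaded on nucleic acid columns, a thiol reductant in the binding buffer substantially raises recovery.

## Why

β-Mercaptoethanol raises yield without reducing protein in the flow-through, so the missing protein probably binds but fails to elute. One possible explanation is that oxidation during heating crosslinks it into aggregates. Alternatively, reductant may quench iodine formed in hot iodide, preventing damage or loss before elution.

Without reductant at binding, recovery stays low even with a urea eluent containing 2% DTT. Timing is a possible reason, but not an established one, as that eluent also lacks SDS. Comparing early and late addition side by side will settle it.

## What to do

1. Per volume of gel, add 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl, giving 5 M and 1 M.
2. Include 1% (v/v) β-mercaptoethanol or 1% DTT in this buffer, then heat to dissolve the gel.
3. Load the column, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris-HCl, pH 8.0. Water or 70% ethanol rinses can lose protein, and plain water or Tris elutes poorly after ethanol.

Expect roughly 70–85% recovery of individual proteins from the whole optimized procedure, at loads of 5–200 µg. Reductant does not fully rescue small proteins; binding below pH 5 helps them modestly.

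## How to check

Split one sample four ways: no reductant, or 1% added before melting, after melting and cooling, or only in the eluent. Use the SDS eluent throughout. Boil each spent membrane in reducing SDS sample buffer and run all fractions against the input.

Extra protein from the no-reductant membrane confirms failed elution, but finding none doesn't exclude it. If only addition before melting helps, protection during melting matters. If both later additions work equally well, timing is not critical. If all four match, reductant is not your limit.

## Limits

Don't assume the benefit carries over to guanidine buffers, beads or cysteine-free proteins. When protein does appear in the flow-through, suspect poor binding; more NaI or added NaCl reduces that loss. Yield also varies between columns and falls above 0.8% final agarose. If you already recover nearly everything, change nothing.

When flow-through, rinse and SDS eluate all hold little protein, add reductant to the dissolving buffer before trying to strengthen binding.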